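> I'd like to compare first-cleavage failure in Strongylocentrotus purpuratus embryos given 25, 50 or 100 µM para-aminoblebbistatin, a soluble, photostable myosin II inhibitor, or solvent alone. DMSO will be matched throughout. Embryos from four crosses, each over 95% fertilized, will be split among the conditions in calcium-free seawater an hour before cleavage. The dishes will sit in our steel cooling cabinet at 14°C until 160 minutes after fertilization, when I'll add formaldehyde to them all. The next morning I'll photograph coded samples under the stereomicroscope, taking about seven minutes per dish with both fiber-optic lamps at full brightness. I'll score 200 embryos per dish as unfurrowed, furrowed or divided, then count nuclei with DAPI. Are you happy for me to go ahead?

The result you expect is more undivided eggs at higher doses, so I looked for anything besides failed cytokinesis that could produce it.

Seven minutes under two bright lamps could warm a dish enough to harm these cold-water embryos, and a coloured compound might make light exposure matter more at higher doses. But yours will have been fixed since the previous day. Their cleavage takes place in the cabinet at 14°C, and formaldehyde stops them all at the same age, so neither the lamps nor the order of photography can change the outcome. The soluble, photostable derivative also largely avoids the precipitation and phototoxicity of ordinary blebbistatin.

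Unfertilized eggs would look like failures too, but they make up under five percent, and splitting each cross spreads them across conditions. Solvent effects are covered by the matched DMSO.

A general delay or cell-cycle arrest is the closest mimic. From what is known of this species, first cleavage comes at roughly two hours at your temperature, so controls should have divided by 160 minutes. More importantly, your DAPI counts separate the explanations. An undivided cell with two or more nuclei has passed through mitosis without completing division, whereas a delayed or arrested one should have a single nucleus or mitotic figure. A furrow that formed and then regressed will score as unfurrowed, but that is still the cleavage failure you want to count.

Calcium-free seawater weakens adhesion between blastomeres, so I also considered whether separated sisters could pass for undivided eggs. You describe no removal of the fertilization envelope, which should keep them together, and a stray blastomere would have only half an egg's volume. Cleavage itself does not need external calcium in sea urchins, and your controls share the medium.

Coded samples protect the scoring, and four crosses provide real biological replication, with 200 embryos giving an adequate estimate for each dish. I cannot tell you how steep the dose response will be, but I am confident that the design can measure it. Yes, I am happy for you to go ahead as written.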